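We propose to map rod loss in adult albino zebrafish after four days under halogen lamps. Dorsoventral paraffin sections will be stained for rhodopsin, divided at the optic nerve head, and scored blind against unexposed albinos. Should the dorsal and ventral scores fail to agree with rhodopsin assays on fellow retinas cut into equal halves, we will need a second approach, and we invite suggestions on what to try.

The two assays use the same regional names but draw their borders differently, one by anatomy and one by size. Unless those borders coincide, the tissue between them belongs to opposite groups in the two datasets, and no gain in precision will reconcile them.

Because the zebrafish nerve head is ventral, the histological "dorsal" includes part of the ventral half. In pigmented fish given brief, intense, UV-containing light, that stretch can contain most of the rod lesion, enough to reverse the conclusion. Albinos under prolonged halogen light may be damaged elsewhere, so I only suspect an inflated dorsal share here.

Before trying another stain or more fish, the applicants should define the halves at the midpoint of the retinal arc. They should trace each section between its margins, mark where rhodopsin is at least 50% below matching control positions, and give the lesion's extent on each side as a percentage of the half-arc. Plotting borders, midpoint and nerve on one axis will show whether any damage changes sides, and that stretch should be reported explicitly.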